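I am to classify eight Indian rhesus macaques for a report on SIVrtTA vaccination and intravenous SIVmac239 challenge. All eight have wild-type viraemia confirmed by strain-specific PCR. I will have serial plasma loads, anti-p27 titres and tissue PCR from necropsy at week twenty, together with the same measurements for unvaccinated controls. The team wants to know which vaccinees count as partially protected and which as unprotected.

Wild-type RNA appears in plasma when challenge virus infects cells and replicates, and strain-specific PCR distinguishes it from vaccine RNA. My numbers will therefore describe how well each animal restrains an infection.

I would need more if I were calling PCR-negative animals free of infection. Among those, node CD8+ T cells can respond to challenge-specific Nef, most likely after an infection that was contained or eliminated. That calls for node and spleen testing against matched unchallenged vaccinees before anyone claims sterilising immunity.

But all eight of mine are viraemic, so infection is already demonstrated. Nor would the T cell assay grade their protection, since responses occur with and without viraemia.

I will fix the criterion for partial protection before opening the load data, calculate each animal's peak and set-point log10 load, and compare these with the unvaccinated controls. Serology and tissue PCR will serve as supporting information. Animals meeting the criterion will go down as partially protected and the rest as unprotected, with no extra assays.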